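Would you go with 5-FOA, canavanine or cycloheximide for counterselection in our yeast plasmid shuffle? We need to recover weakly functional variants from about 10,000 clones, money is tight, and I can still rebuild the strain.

I would use 5-FOA, with the wild-type gene on a URA3 CEN plasmid and the variants on a LEU2 or TRP1 CEN plasmid. It is the dearest per plate, but at 300 to 500 colonies per plate, your library needs only 20 to 35 plates, or about a gram of compound.

Use synthetic medium with 1 g/L 5-FOA and 50 mg/L uracil, adding the drug at about 55°C and keeping the pH near 4. Let transformants grow for a day or two with uracil, selecting only for the variant plasmid, so they can lose the covering plasmid before replica plating. Score for up to a week and keep the masters, since the small, late colonies are the ones you want.

Pilot with wild type, empty vector and a weak allele if you have one. Patchy papillae often reflect ura3 mutations with the wild-type gene retained, so confirm hits by rescuing the plasmid and retransforming.

Cycloheximide is the better buy if you expect many repeat screens. It needs a resistant cyh2 host, CYH2 on the covering plasmid and about 3 to 10 mg/L, but any residual translation stress could cost you marginal variants. Canavanine needs a can1 host, CAN1 on the covering plasmid and arginine-free medium, and offers little advantage here.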